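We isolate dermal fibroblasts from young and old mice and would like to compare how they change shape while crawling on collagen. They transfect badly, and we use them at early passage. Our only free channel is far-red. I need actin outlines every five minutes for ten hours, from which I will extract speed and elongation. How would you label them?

Use SiR-XActin at 0.5–1 µM, added to the culture medium about two hours before filming at 37°C. Start without verapamil, and leave the probe on the cells throughout, since rinsing quickly removes the signal.

The familiar choice, SiR-actin, binds roughly a hundredfold more tightly and stabilises the filaments that crawling cells must remodel. It also overemphasises stress fibres. In HeLa cells it can produce blebs and aggregates after six hours at only 100 nM, and blebs within an hour if verapamil is added. Similar effects in your cultures could create or conceal an age difference.

Responses vary between cell types, and the evidence comes from the probe's developers, so I cannot promise how your fibroblasts will behave. For each age, hold stained and solvent-only wells for the full twelve hours. Compare speed, circularity and blebbing using transmitted light, then examine the far-red images for aggregates or unusually thick fibres. Settle on the lowest concentration that outlines most cells without changing their behaviour, and use it for both ages.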